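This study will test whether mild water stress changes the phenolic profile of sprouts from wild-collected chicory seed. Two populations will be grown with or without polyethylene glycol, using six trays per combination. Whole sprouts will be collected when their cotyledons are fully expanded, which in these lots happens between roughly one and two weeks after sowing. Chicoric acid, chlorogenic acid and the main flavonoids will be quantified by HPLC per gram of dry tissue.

The primary comparison will be stress against control within each harvest cohort. Sprouts that attain one stage at different times may differ chemically more than the treatments do and may respond differently, so a tray composite could conceal an effect or suggest a false one.

Early and late windows will be fixed beforehand by germinating about 200 seeds per population. Ready sprouts will be picked daily, and each tray's cohorts will be counted, freeze-dried, weighed and extracted separately.

Each compound and class will be modeled with treatment, cohort, population and all interactions as fixed effects and tray as a random effect. Cohort shares will accompany the estimates.

Whole-tray concentration, a secondary outcome, will be C = (1 − w)E + wL, with E and L the early and late concentrations and w the late fraction of dry mass. Substituting the control's w will show how much of any effect reflects a changed mixture.

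The supporting evidence is narrow and concerns melon, so the cohort terms will test its relevance to chicory. They cannot distinguish germination speed, exposure time and genotype.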